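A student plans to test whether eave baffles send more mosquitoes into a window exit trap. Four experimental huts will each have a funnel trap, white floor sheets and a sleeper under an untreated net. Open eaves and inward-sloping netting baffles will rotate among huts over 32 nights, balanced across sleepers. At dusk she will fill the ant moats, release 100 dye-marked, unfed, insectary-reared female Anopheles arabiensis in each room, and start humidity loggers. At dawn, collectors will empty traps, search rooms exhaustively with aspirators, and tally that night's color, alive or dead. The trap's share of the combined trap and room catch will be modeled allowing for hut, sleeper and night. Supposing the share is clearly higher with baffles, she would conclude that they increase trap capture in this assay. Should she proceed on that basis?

The main thing to examine is the denominator. Mosquitoes released indoors can leave through open eaves, and those escapees appear in neither the trap nor the room count. The trap's share therefore describes only the mosquitoes recovered, and the treatment itself probably changes how many that is. In principle, a share can rise without any more mosquitoes entering the trap.

The direction of the effect matters, though. Inward-sloping baffles hinder escape, so recovery should be at least as high with them as with open eaves. The number trapped is the share multiplied by the number recovered, and every room starts with 100 females. A larger share of an equal or larger recovery must mean more mosquitoes trapped. Retained mosquitoes that simply rest indoors would lower the share, so a flat or negative result would be ambiguous, but the increase she is supposing would not be.

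A false increase would require baffles to remove mosquitoes from the room count. They could hide in the added netting, but the search is exhaustive, and those missed would have to outnumber the extra escapees from open eaves. Scavenging of dead mosquitoes is limited by the moats, while white sheets make bodies easy to find. Counting only that night's color excludes wild entrants and stragglers from the previous release. Rotation and the model deal with differences in hut construction and sleeper attractiveness.

Baffles might also alter airflow, light or humidity, and so encourage movement toward the window. That would still be an effect of fitting them. Likewise, dyed insectary females may behave differently from wild ones, but both treatments use the same stock, and her claim is confined to this assay.

I would tell her to go ahead as planned. The risk that a clearly higher share would mislead her is low, because unequal escape should, if anything, make it understate the proportional gain in trap capture. I am fairly confident that her conclusion would hold.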